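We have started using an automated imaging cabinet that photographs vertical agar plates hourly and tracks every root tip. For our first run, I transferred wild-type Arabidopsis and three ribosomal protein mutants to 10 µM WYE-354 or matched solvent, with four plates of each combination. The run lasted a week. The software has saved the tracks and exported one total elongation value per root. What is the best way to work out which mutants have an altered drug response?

The usual analysis divides total treated elongation by total control elongation, but that assumes the drug worked all week. On agar, inhibition by 10 µM WYE-354, like that by rapamycin, can be gone in a day or two. The remaining days then make every genotype look weakly affected and more alike. Precipitation is a possible cause. The evidence for fading is narrow, so check your own tracks.

1. Export the distance each tip advanced in successive 24-hour periods. Avoid running totals, which carry an early deficit forward.
2. For each genotype and period, divide the mean advance on drug by that genotype's mean advance on solvent.
3. Graph the ratios over time, with error bars based on plates.
4. If they drift back towards 1, select one early window of inhibition for all genotypes. If they settle at a lower plateau, your original export is adequate.
5. Test genotype by treatment on log growth in that window, allowing for plate, and confirm it in another run.

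Show the complete curves, and do not interpret recovery alone as resistance.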